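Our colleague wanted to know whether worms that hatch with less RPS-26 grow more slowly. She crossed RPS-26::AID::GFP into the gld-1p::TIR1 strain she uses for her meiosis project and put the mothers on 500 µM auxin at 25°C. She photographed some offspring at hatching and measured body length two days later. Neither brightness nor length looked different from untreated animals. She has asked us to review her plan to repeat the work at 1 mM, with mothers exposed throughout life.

The usual response to weak depletion is more auxin for longer, but that assumes the driver can lower the protein at the stage being measured. For hatchling RPS-26, *gld-1p* can fail even with lifelong exposure to 1 mM. Her offspring showed no depletion, so their normal size says nothing about her question.

We recommend the following revision.

First, and most importantly, she should rebuild the strain with *sun-1p::TIR1*, homozygous along with the tag. This driver is active in the germline and early embryo.

Second, she can use less auxin. Mothers should develop without it until L4 and then spend 24 hours on 250 µM IAA at 25°C. She should retain her untreated same-strain controls, which account for the tag's small effect on size.

Third, she should isolate 1.5- to 2-fold embryos in well-fed, auxin-free chambers and photograph them every 10 minutes. Roughly 100 per condition across three repeats is a sensible target.

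Fourth, she should confirm depletion at hatching by subtracting background, dividing fluorescence by area and normalizing to controls. The goal is a reduction of 10-15%, which is easy to miss by eye. Small dose adjustments belong at this point.

Fifth, the two-day endpoint should go, because protein and growth largely rebound during L1. She should derive volumes from straightened, rotationally symmetric outlines, smooth them with a three-point median filter, and estimate d(ln V)/dt by robust regression at roughly 2.5-6 hours after hatching. Growth should correlate modestly with early fluorescence, and the two should recover in step.

None of this discredits *gld-1p* for her meiosis work. The case against it is limited to one protein in hatchlings, and the drivers have not been compared under matched treatment. Including her old strain would provide that check. Her eventual claim should concern hatching with less RPS-26, since the loss could occur in either oocyte or embryo.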